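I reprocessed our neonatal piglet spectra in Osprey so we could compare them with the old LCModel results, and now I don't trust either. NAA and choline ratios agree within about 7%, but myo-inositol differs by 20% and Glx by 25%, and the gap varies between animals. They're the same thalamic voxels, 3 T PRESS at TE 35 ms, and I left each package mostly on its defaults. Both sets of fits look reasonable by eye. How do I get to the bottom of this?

The likeliest cause is baseline and macromolecule handling, which affects myo-inositol and Glx far more than singlets. Take five animals, including the worst disagreements, and change one thing at a time.

1. Match the fit range, macromolecule model and baseline knot spacing. Defaults are 0.4 ppm in Osprey and 0.15 ppm in LCModel (DKNTMN). Overlay the baselines from 2 to 4 ppm.
2. Use the same basis set, matched to your PRESS timings, including glycine.
3. Give both fitters identical preprocessed spectra, using Osprey's LCModel option.

Plot the gap against linewidth and SNR, which may explain the variation between animals. Some disagreement will remain, so use one pipeline throughout and check that your group effects survive in the other. If they don't, acquire metabolite-nulled piglet spectra to constrain the macromolecules.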